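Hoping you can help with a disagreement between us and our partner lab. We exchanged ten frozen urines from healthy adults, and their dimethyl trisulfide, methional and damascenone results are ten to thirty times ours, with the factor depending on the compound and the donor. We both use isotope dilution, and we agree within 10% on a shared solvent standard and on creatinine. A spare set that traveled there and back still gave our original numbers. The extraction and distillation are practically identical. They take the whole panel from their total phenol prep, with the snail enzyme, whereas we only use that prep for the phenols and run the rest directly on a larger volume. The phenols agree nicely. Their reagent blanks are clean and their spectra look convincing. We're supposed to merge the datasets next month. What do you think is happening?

The snail enzyme prep is very probably generating or releasing those three compounds, so your labs are measuring different things. It can raise all three tenfold or more, even though none has an obvious conjugation site. The phenols, which you both digest, agree, and your checks largely exclude calibration and shipping.

Snail extract contains many enzyme activities, and the precursors are uncertain. Methional and dimethyl trisulfide could form from methionine and other sulfur precursors, while damascenone might come from conjugated dietary precursors that rearrange after release. Different precursor levels between donors would explain the varying factor. Reagent blanks contain no urinary precursors, and newly formed analyte gives a perfect spectrum and is faithfully counted by isotope dilution.

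A less likely contender is the warm, mildly acidic incubation itself. To separate them, have one lab, or ideally both, run three of the most discrepant urines in duplicate, keeping the volume constant. Match the spikes and calibration ranges to your levels for direct aliquots and to theirs for digests, which could otherwise be underspiked and above range.

1. Extract one aliquot directly. Their result should fall to yours.
2. Incubate one in buffer without enzyme. A rise here implicates time, temperature or pH.
3. Incubate one with boiled enzyme. Any further rise points to nonenzymatic chemistry from the extract.
4. Run the full digestion. A rise only here implicates enzyme activity.
5. If possible, digest one with recombinant glucuronidase. A rise here too suggests real glucuronide precursors, whereas a rise only with snail enzyme points to its sulfatase or side activities.

If their direct results stay high, compare qualifier ion ratios and internal standard areas, and exchange a spiked urine, since their smaller volume makes interference more important.

For the merge, combine the total phenols, but keep these three as separate variables labeled "free" and "after enzyme treatment". Check the rest of the nonphenolic panel too, especially indole, which can shift even more. Don't apply a correction factor, because it would differ for every donor.

For a common dataset, they should rerun retained urine by your direct method, so ask now whether they have enough volume and instrument time. Failing that, use only your results for free concentrations and analyze theirs separately.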